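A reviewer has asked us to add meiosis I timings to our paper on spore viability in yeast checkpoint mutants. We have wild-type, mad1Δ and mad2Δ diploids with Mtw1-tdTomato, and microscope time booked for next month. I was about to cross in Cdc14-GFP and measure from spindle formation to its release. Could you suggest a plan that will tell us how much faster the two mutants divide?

Cross in Rec8-GFP instead. Both of your mutants often let Cdc14 out of the nucleolus while the kinetochores are still unsplit, so release would make them seem faster than they are. Bulk cohesin loss gives you a sounder anaphase I endpoint.

Start the clock earlier, too. These mutants are slow between prophase exit and metaphase I, and timing from spindle formation may miss that.

In each cell, mark kinetochore reclustering, division of that cluster into two, and the first frame of sudden, sustained Rec8 loss. A pericentromeric pool survives until meiosis II, so score the main drop. Confirm in a pilot of each genotype that it accompanies poleward movement, then apply one rule throughout.

Give the reviewer reclustering to splitting, splitting to Rec8 loss, and their sum. The first two should shift in opposite directions.

Add mad3Δ if you can. It shortens metaphase without reversing the order of events, and helps you avoid crediting checkpoint loss with effects peculiar to losing Mad1 or Mad2.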